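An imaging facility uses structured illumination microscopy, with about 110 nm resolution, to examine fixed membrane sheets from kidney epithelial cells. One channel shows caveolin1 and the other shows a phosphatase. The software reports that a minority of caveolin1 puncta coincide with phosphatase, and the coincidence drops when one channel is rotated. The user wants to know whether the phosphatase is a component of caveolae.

Add a clathrin channel to the same specimen, and score each caveola's phosphatase signal against its distance from clathrin. The reason is geometric. Signals merge within approximately

d = caveolar radius + resolution = 50 + 110 = 160 nm.

Caveolae often lie that close to clathrin edges, so a clathrin-bound phosphatase can mimic a partner of some caveolae. Rotation breaks up these neighbors, lowering coincidence in either case. Only caveolae beyond d distinguish the explanations. Require their occupancy to exceed chance and a dynamin2 reference, and vary d, since it is an unvalidated estimate.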